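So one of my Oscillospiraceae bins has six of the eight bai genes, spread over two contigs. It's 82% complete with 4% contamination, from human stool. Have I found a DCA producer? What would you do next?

You have a plausible candidate, though only conversion of cholate would prove it. Uncultured members of this family are known to carry bai clusters, and two genes could easily be missing from an 82% complete bin.

Start with which six you have. Finding baiE clustered with baiCD, baiH and baiB or baiF is persuasive. Without baiE, be cautious, since baiA, baiB, baiCD, baiF and baiH all have relatives in nonproducers. Missing baiI or baiG matters little, as clusters in this family can lack baiI and carry a divergent BaiG that annotation may miss. Confirm the annotations with protein trees containing verified Bai proteins, those from Oscillospiraceae such as CAG:103 and UBA11811, and their non-bai relatives.

Next, check that both contigs belong in the bin, since a low contamination score can't establish that. Compare their coverage, composition and flanking genes with the rest of the genome. If the clusters sit at contig ends, look for linking read pairs or a connection in the assembly graph, and search the unbinned contigs for the missing genes. Classifying the bin with GTDB-Tk and inspecting its closest relatives is a useful shortcut, as one may have the intact operon. If it stays fragmented, reassemble the bin's reads or use long reads.

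For proof, try anaerobic isolation, incubate with about 100 µM cholate, and measure DCA by LC-MS, with C. scindens and uninoculated medium as controls. If it won't grow, bai transcripts mapping to your bin offer supporting evidence. Until then, I'd call it a putative 7α-dehydroxylating organism.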